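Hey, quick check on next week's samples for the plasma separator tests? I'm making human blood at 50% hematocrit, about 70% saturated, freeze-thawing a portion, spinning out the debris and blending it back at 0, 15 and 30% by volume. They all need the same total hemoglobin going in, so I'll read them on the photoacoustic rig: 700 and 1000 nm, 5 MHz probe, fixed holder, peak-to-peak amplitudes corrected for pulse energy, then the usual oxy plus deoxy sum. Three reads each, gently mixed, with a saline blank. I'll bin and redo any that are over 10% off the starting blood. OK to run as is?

The blending itself should conserve total hemoglobin. If you lyse whole blood and remove only debris, the lysate has roughly the starting concentration, so the question is whether the rig will read equal hemoglobin as equal.

The fixed holder and energy correction handle geometry and laser drift, and gentle mixing handles settling. Saturation may rise during handling, but 700 and 1000 nm lie on opposite sides of the isosbestic point, so unmixing should largely cope, provided amplitude tracks absorption with the same scale factor in every sample.

That condition is what lysis threatens. At 30% lysate, hematocrit falls to about 35%, and the fluid around the cells carries roughly 7 to 8 g/dL of hemoglobin. This narrows the refractive index difference between cells and their surroundings, so scattering should fall considerably. At your wavelengths, scattering in blood far exceeds absorption and strongly shapes where the light is deposited. A 5 MHz probe cannot resolve individual cells, but its peak-to-peak signal does depend on that deposition profile. Moving hemoglobin out of cells may also alter how efficiently heat becomes pressure. Neither pulse energy correction nor a saline blank captures these changes, and triplicates will just repeat them.

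The oxy plus deoxy sum could therefore shift with lysate fraction even when the hemoglobin is identical. I would lean towards a lower reading as lysis increases, although the direction depends on your geometry. I am confident that the calibration is vulnerable and think an error over 10% is quite plausible, particularly in the 30% blend. You could keep binning good samples and remaking the same apparent failure.

I would keep the preparation but change the acceptance test. Measure total hemoglobin on fully lysed aliquots, using a hematology analyser or a cyanmethemoglobin assay, and apply your 10% rule to those values.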